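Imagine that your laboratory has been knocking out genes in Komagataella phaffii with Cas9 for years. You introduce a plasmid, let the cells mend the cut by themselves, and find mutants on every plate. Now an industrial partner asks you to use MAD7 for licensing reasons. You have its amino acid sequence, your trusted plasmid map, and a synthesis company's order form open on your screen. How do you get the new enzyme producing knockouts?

Most of you would click "optimize for human" and keep the SV40 nuclear localization signal. Do that and you should expect almost no mutants. What works for Cas9 in this yeast usually serves MAD7 badly.

So make two decisions together. First, take off SV40 and put the localization signal from the yeast's own Set7 protein on the end of MAD7, in frame, before the stop codon. Second, specify the DNA itself. "Human-optimized" describes countless different genes, and with the very same Set7 signal, one may edit several times as often as another. Copy a version proven with Set7, base for base, and don't let the company adjust it. If you can't get one, try several, or take the developer's E. coli-optimized gene.

Why not just use the host's codons? Because Set7 can fail completely with such a gene. You are choosing a combination.

We know this from a narrow range of conditions, so test yours. Target GUT1, check 40–70 random colonies for weak growth on glycerol, and sequence a few before you trust the plasmid.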